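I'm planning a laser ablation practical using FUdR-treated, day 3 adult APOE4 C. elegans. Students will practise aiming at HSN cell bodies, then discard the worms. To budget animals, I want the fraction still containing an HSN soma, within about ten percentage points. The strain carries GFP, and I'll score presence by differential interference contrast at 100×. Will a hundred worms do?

Most people would worry that APOE4 dims GFP, but your optics find the soma without fluorescence.

A subtler issue is that a present-or-absent score registers only an extreme outcome, and such scores miss whatever falls short of it. Plaque tests, for example, miss phages that reproduce but cannot spread through agar. In APOE4 worms, surviving HSNs can develop kinked or hooked proximal axons that track egg-laying failure, so a study of damage needs axon path as well as cell counts.

For that to mislead you, though, you would have to read presence as health. Your students need only something to aim at, and a soma with a crooked axon serves. Many may well be crooked without changing your fraction.

A hundred randomly chosen worms gives a 95% margin of about ten points at worst. Count somas as planned, and budget from the interval's lower end.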